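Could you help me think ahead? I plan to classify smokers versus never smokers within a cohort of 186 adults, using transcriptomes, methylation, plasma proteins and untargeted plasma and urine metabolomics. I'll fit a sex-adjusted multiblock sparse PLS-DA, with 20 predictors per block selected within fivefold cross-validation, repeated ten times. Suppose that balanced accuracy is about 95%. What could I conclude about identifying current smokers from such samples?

The obvious reading is that these samples distinguish current smokers from never smokers very well. With thousands of features and only 186 people, the score could be inflated if predictors were chosen using the test samples. However, you select them within the folds and fix their number in advance, so that leakage is avoided. The accuracy is also biologically reasonable, since cotinine, other nicotine metabolites and AHRR hypomethylation are strong smoking markers. They may carry most of the prediction, which is entirely legitimate when the aim is identification. The reading holds: you can expect roughly 95% balanced accuracy in separating current from never smokers among similar adults, sampled and assayed in the same way.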